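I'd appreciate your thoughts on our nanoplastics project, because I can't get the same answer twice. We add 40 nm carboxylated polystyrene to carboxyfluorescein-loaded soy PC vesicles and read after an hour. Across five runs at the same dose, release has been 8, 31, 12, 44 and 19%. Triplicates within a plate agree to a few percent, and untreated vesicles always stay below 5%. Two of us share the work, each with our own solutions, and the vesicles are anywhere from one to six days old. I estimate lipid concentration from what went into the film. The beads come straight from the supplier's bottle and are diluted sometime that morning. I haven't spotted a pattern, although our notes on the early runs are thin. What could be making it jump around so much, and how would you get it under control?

My best bet is the state of the beads, followed by the vesicles. Tight triplicates point to something that changes between preparations.

- Beads can aggregate while sitting in buffer, and the bottle may contain surfactant that causes leakage itself. Dialyse one batch, then bath sonicate and dilute it in water just before use, checking the size in assay buffer by DLS.
- Soy PC oxidises readily, so older vesicles may be more fragile despite a low blank. Store the lipid under argon and use vesicles at a fixed age, such as one day.
- Lipid recovery varies after extrusion and dye removal, changing your bead-to-lipid ratio. Measure each batch with a Stewart assay, or a phosphorus assay if your buffer is phosphate-free.
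- Your solutions may differ in pH or osmolality. Share one buffer, osmotically matched to the dye solution.

To separate these, run one plate crossing fresh and morning-old bead dilutions with fresh and six-day-old vesicles at equal measured lipid. Each of you should run the full set with your own solutions, blanks and Triton controls. Include bead-free filtrate from a rinsed centrifugal filter, since leakage there implicates additives.

Then aim for three matching runs on separate days. If it still wanders, switch to POPC, which largely removes oxidation from the problem.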